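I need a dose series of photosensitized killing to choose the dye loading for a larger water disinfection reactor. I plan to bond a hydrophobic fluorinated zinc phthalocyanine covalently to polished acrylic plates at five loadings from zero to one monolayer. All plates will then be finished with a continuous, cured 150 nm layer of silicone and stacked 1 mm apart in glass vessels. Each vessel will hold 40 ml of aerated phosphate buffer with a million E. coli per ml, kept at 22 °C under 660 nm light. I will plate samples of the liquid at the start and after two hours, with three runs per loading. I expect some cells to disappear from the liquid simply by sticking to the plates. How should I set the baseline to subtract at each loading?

The obvious baseline is the loss from the liquid with illuminated, dye-free plates. That works only if sticking is the same at every loading, so I want to see what could make it differ.

A hydrophobic fluorinated dye could certainly change adhesion if bacteria touched it. Here, though, every plate is finished with the same continuous, cured silicone. A monolayer buried 150 nm down is too remote to affect short-range adhesion appreciably, and too thin to add meaningful roughness. Covalent bonding also keeps it from migrating to the surface or leaching into the buffer.

Could heavily loaded plates run warmer and collect cells differently? A monolayer absorbs little light, and the vessels are held at 22 °C. Settling, adhesion to the glass, starvation and any effect of red light alone are all shared with the dye-free vessel.

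Does the coating stop the killing itself? Silicone is highly permeable to oxygen, and singlet oxygen can plausibly cross a layer this thin. Some will be lost on the way, but that belongs to the performance of the coated plate. Cells damaged by it might also stick differently, but that would be a consequence of the treatment, which separate dark baselines could not correct anyway.

I would therefore use one baseline for all loadings: the zero-dye, silicone-coated plates, illuminated and sampled identically in each run. For every vessel, I would take the base-ten logarithm of the starting count divided by the two-hour count, then subtract that run's zero-dye value. The three runs give three corrected log reductions per loading.

I expect adhesion to contribute a similar loss throughout the series, and I am fairly confident that this shared baseline is all that is needed.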